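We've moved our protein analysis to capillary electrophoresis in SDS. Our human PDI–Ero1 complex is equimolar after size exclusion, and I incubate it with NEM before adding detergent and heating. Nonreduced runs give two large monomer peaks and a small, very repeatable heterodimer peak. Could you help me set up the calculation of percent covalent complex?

Use 1 − (nonreduced ÷ reduced Ero1 monomer area), normalized for loading, and label it a lower limit. Most links can disappear before injection, apparently because PDI's buried resolving cysteine avoids NEM and severs them during denaturation. Extending or strengthening the block won't rescue them.

Prepare a complex lacking that cysteine (PDI C400A) and inject it in the same series. If the heterodimer keeps its migration time and grows toward what your equimolar ratio predicts, suspect preparation losses. Report the ratio and both percentages, as the mutant may exaggerate normal occupancy.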